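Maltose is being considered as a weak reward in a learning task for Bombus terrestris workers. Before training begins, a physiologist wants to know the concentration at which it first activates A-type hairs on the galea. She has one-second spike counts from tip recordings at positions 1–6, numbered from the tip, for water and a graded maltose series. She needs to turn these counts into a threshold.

A hasty estimate could be too low if it credits water spikes to maltose, or too high if it subtracts the blank. To see why, let S(c) be sugar-driven spikes and W(c) be water-driven spikes at concentration c. Sorting does not separate them, so we observe only their sum:

N(c) = S(c) + W(c).

Since S(0) = 0, subtracting the blank gives:

N(c) − N(0) = S(c) − [W(0) − W(c)].

The bracket vanishes only if water firing stays constant. Yet even nonstimulating sugars abolish it above about 10 mM. If maltose acts similarly, the bracket grows toward W(0). An additive position term is constant across concentrations and cannot absorb it.

Because the error is at most W(0), the remedy is to choose hairs where W(0) is small. Use positions 1–3 in every bee and discard 4–6, which fire more to water. Using a mixed model with hairs nested within bees, report the lowest concentration significantly above water after multiplicity correction, and its lower neighbor.

These premises rest on limited evidence. Check W(0) at every position, and approximate W(c) with lactose.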